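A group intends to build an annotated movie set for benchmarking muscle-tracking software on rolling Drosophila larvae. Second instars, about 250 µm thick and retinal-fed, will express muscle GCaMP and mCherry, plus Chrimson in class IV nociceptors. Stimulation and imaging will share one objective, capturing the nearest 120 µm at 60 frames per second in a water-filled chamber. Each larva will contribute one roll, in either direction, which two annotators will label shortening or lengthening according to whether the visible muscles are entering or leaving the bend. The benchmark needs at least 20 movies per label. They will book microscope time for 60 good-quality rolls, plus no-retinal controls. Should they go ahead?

Sixty rolls would comfortably supply twenty of each label if the two were about equally likely. Allowing either rolling direction seems to provide that balance, but the label depends on how the visible muscles move relative to the bend. With 120 µm captured from a 250 µm larva, only the near half is seen.

A rolling larva holds a C shape roughly parallel to the chamber floor while its body wall rotates through the curve. At any moment, muscles on one face are moving toward the concave side and shortening, while those on the opposite face are leaving it and lengthening. A roll in the other direction may simply be the mirror image, with both bend and rotation reversed. In that case, the face nearest the objective does the same thing in both. Balanced labels require rotation to vary relative to the bend, which an even mix of leftward and rightward rolls does not guarantee.

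The shared objective adds to that risk. Stimulation always arrives from the imaged side, so any tendency to bend or roll relative to the more strongly stimulated nociceptors is also fixed relative to the camera. Light may reach both sides of so thin an animal, and water may loosen the constraints of the floor, so the skew is not certain. Still, the no-retinal controls could be negative, the images excellent and the annotators in full agreement, with nearly every movie receiving the same label.

They should hold the full booking and first label about a dozen rolls in this setup, including both directions. If both labels are common, they can proceed, sizing the booking to the rarer one. If one dominates, they should arrange to record half the larvae from the opposite face, keeping the stimulus on its original side with a separate light source.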